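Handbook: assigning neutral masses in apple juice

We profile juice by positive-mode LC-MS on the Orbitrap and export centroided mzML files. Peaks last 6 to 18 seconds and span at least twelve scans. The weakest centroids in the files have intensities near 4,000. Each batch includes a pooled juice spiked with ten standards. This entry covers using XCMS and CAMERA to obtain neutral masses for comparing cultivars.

These files arise as electrospray turns each compound into protonated ions, adducts and fragments, which the software records on its own intensity scale. CAMERA needs two related ions to infer a mass. Where reported values are small, as in centroided TripleTOF data, centWave's default prefilter can remove the weaker partners by demanding three scans of at least 100. Here even the weakest centroids are near 4,000 and peaks span twelve scans, so real peaks pass easily. Process the juice as usual.

1. Run centWave with `peakwidth = c(5, 20)`, a mass tolerance suited to the instrument, and the default `prefilter = c(3, 100)`. Disabling a threshold that every peak clears would rescue nothing.
2. Apply `groupFWHM`, `findIsotopes` and `groupCorr`, because ions from one compound should elute together.
3. Run `findAdducts` in positive mode to calculate masses from related ions.
4. Confirm the masses of the ten standards and overlay chromatograms for important assignments, since neighboring compounds can imitate a pair.
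5. Retain unannotated features as tentative [M+H]+ ions, because some compounds produce no partner.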